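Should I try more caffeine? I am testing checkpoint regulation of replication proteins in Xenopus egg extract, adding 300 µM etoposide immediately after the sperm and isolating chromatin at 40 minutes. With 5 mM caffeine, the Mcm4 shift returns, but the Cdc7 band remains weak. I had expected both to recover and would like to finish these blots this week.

Keep your caffeine dose and delay etoposide until nuclei have formed, roughly 30 minutes after sperm. Given immediately, it traps topoisomerase II on decondensing chromatin, stunting nuclei and lowering Cdc7 by a checkpoint-independent route. Your Mcm4 change probably needs that loss plus checkpoint-driven dephosphorylation, because Cdc7 ordinarily has capacity to spare. Caffeine reverses only the dephosphorylation.

Experience differs among labs, so compare additions at 0, 15 and 30 minutes, with and without caffeine, harvesting together. Check that late dosing preserves nuclear size, Cdc7 and the shift while still activating the checkpoint.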